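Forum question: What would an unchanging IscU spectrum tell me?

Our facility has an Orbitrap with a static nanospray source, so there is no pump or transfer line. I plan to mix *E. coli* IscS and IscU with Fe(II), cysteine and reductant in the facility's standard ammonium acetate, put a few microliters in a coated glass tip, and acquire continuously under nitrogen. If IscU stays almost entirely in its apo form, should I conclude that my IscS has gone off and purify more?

Best answer: Don't discard it on that evidence. Your glass tip is the reaction vessel, just as a syringe would be, and ammonium acetate inhibits IscS-driven assembly on IscU. IscS loses much of its desulfurase activity in that buffer, which probably contributes. A fresh batch could give you the same flat trace.

Test the enzyme in a spectrophotometer. Set up identical anaerobic reactions in 200 mM ammonium acetate, 200 mM ammonium formate, and 50 mM Tris plus 150 mM NaCl, each measured at pH 8.0. Watch 456 nm for roughly 25 minutes. Assembly in Tris/NaCl means your IscS works.

Should acetate keep pace with Tris/NaCl, stay with it. Should both volatile buffers trail equally, react in Tris/NaCl and exchange timed aliquots into acetate for spraying.

If formate is clearly better than acetate, use it, and treat the spectra as a trend to compare with absorbance. Start by filling your tip with this complete anaerobic mixture: 200 mM ammonium formate at pH 8.0, 10 µM zinc-depleted IscU, 0.2 µM IscS, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT.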